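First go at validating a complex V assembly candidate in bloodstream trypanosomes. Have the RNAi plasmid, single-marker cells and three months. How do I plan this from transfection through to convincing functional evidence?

In month one, nucleofect about 30 million cells with 10 µg of NotI-linearized plasmid (Amaxa X-001). Plate dilutions in tetracycline-free medium, maintain G418, and add selection after 6 to 18 hours. Freeze three clones, and order antibodies now.

In month two, induce with 1 µg/mL tetracycline, count and dilute daily for a week, and confirm knockdown by RT-qPCR. Measure TMRE signal (with an FCCP control) before growth slows. Normal growth and TMRE don't exclude a role, since little complex V suffices. If cells keep growing, compare induced and uninduced EC50s around day four for carboxyatractyloside, which blocks the enzyme's ATP supply and can reveal partial loss better than oligomycin. Pilot both, allowing for millimolar carboxyatractyloside.

Spend month three on blue native blots of digitonin extracts for the beta subunit, with SDS gels for total levels and the ADP/ATP carrier. Loss of monomer and dimer with free F1 retained suggests defective Fo or stalk assembly, while losing F1 too implicates F1 biogenesis. Test ATP-driven polarization with safranin O in permeabilized cells. Three independent inductions in two clones, ideally with RNAi-resistant rescue, would be convincing.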